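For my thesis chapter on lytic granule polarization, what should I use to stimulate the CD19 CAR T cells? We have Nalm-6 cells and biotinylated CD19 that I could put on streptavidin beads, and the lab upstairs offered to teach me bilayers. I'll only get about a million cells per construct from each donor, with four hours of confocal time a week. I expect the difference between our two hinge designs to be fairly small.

Use Nalm-6 cells and image fixed conjugates. Hinge effects depend on reaching CD19 on a real membrane, and rigid, densely coated beads could hide a small difference.

- Rest the CAR T cells overnight without cytokines, and check that surface CAR levels and CD4:CD8 ratios are comparable.
- Mix 100,000 T cells with 100,000 dye-labeled Nalm-6, spin briefly, and incubate for 5 minutes at 37°C. Transfer gently to small poly-L-lysine wells and fix in 4% PFA at 15 and 30 minutes total. Duplicates use 400,000 cells, leaving enough for flow and a CD19-negative target control.
- Stain for perforin, pericentrin and the CAR or its marker. Measure granule distance to the synapse, normalized to cell length, with filenames blinded.
- Aim for 40 to 50 conjugates per construct per donor. At two minutes per stack, that fills one session, so use the first donor to choose a single time point.

Plan on five or six donors, analyzed as pairs, and refine that number from the pilot's variability. Ambiguous results usually need more donors rather than more cells.

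Bilayers become worthwhile if both hinges polarize maximally and you need to titrate CD19 down, or if you want live granule docking and have TIRF access. Keep the beads for working out the staining.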